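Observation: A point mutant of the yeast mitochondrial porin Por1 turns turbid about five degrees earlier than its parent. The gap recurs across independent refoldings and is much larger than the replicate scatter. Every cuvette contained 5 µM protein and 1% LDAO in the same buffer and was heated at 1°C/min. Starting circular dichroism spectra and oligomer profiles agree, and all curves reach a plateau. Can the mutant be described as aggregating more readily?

Report the lower midpoint as an effect of the mutation under these conditions. Fit each blank-corrected trace with A(T) = A0 + ΔA/[1 + exp((Tm − T)/w)], in which Tm is the apparent midpoint, w the width, A0 the baseline and ΔA the amplitude. Average Tm across refoldings for each protein, and give the difference with its uncertainty.

Composition becomes a rival explanation when samples share only their detergent-to-protein ratio. The more concentrated sample can then aggregate later, seemingly because the extra detergent outweighs the extra protein. Sorting that out takes one concentration series at constant detergent and another at constant ratio. Here, however, every cuvette held the same absolute concentrations and followed the same ramp. There is no concentration difference to produce the gap, and those series are unnecessary for this conclusion.

State the protein concentration, LDAO concentration and heating rate beside the result. Describe it as earlier thermal aggregation, since an irreversible turbidity transition does not give an equilibrium folding stability.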